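A dark patch, probably caused by cables, can appear in brain scans taken during EEG recording. Software that keeps only sufficiently bright areas then throws away real cortex. If this happens in even one participant, the region vanishes from the group analysis and looks inactive.

Water laboratories can lose real positives just as quietly. On one selective agar, Pseudomonas aeruginosa is supposed to be blue-green, but most of its colonies from wastewater are brownish and go uncounted. Each rule describes a textbook specimen, and rejects genuine ones that look different.

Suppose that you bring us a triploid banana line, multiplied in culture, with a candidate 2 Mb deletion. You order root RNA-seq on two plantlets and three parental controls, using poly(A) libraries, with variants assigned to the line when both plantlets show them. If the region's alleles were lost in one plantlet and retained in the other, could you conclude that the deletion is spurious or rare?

This design lets a single sample disqualify a finding before it is independently tested. Anything that varies among samples will then be underreported. Your second plantlet would erase the region as one dim scan does, and, as with the brown colonies, the rejected class could be the majority. You might abandon a deletion carried by nearly all your stock.

Tissue-cultured plantlets can hold different deletions or different mixtures of cell lineages. Both common and rare deletions can therefore show up in one of two samples, and neither conclusion would be justified.

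Ask us to require agreement for point markers only, and to map large events in each plantlet against the parent. Then sequence a couple of sites in the region from genomic DNA, which excludes allele-specific expression. Test dozens of plantlets and several organs per plant, beside parental controls. Score partial losses too, because leaves and stems can retain an allele that is nearly undetectable in roots and rhizomes.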